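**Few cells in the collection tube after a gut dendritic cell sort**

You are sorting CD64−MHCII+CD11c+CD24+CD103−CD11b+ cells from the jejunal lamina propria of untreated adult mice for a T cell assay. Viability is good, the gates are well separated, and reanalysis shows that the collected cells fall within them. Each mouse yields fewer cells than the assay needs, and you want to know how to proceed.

Pool tissue from several matched mice and keep your present gates, treating each pool as one replicate. The identity of these cells would be a concern in the colon, where about 30% of this gate is CD14+ and staining for both CD14 and CD26 is needed to tell DCs from CD64-negative macrophages. Your tissue is healthy jejunum, and both CD14+ subsets are essentially absent from the resting small intestine. Standard CD64 exclusion is therefore sufficient. Divide the cells required by your yield per mouse, allow for handling losses, and sort as usual.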